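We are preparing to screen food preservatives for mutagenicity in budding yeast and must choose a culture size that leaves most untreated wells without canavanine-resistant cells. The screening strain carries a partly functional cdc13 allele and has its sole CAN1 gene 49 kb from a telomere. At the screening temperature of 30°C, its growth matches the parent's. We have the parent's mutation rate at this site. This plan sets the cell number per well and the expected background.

The background rate determines the design, and we will provisionally set it at four times the parental value. Matching growth curves do not justify borrowing the parent's rate. A small subset of capping-defective cells can survive resection extending past 70 kb, and the exposed strand mutates so readily that this subset can supply most resistant colonies.

The fraction of wells with at least one mutation is approximately 1 − exp(−μN), for rate μ and final cell number N. Wells sized for a 5% background on the parental rate would give nearly 20% if the true rate were fourfold higher, making harmless compounds look active.

Evidence for the size and reach of this effect is limited to one allele on one arm, so calibration will come first.

1. We will score Ddc1 foci at 30°C for signs of uncapping.
2. In mutant and parent lacking native CAN1, we will compare insertions near 30, 49, 70 and 100 kb. We expect the excess to decline inward and vanish by about 90 kb.
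3. Stocks and selection plates will stay at 23°C. At least twelve cultures per strain will grow at 30°C, with more for the inner sites.
4. Resistant frequencies f will be converted using μ = f/ln(Nμ), then summarised as medians with 95% confidence intervals.
5. Reporters distal to the last essential gene will carry linked ADE2, separating white mutants from red arm-loss colonies on low adenine. We will also inspect the region for inverted repeats that could promote rearrangements.
6. To confirm exposure, we will check that the excess requires REV3. Ultraviolet light at about 45 J/m² should also produce double mutants in linked reporters specifically in the cdc13 background, at pyrimidines of the retained strand.

We will then set N = 0.05/μ using the measured rate of all resistance events at 49 kb, giving about 5% background. Every plate will include untreated wells of the screening strain.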